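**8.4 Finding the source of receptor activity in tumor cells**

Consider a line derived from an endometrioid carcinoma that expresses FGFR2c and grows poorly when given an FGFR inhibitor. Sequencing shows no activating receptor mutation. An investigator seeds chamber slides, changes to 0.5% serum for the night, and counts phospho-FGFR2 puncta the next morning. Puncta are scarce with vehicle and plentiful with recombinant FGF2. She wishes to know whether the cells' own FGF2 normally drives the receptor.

This design shows that the receptor can respond, but leaves her question open. Where FGF2 production requires serum, overnight deprivation silences the loop and spares the response to recombinant ligand.

The proper test is made in ordinary growth medium. Wash subconfluent cultures and maintain them for 16 hours in 10% serum, alongside companions in 0.5%. For the final 30 minutes, treat each group with and without 10 ng/mL FGF2, each with and without 300 nM infigratinib, in 5 µg/mL heparan sulfate. Count puncta per nucleus, and immunostain for FGF2 in wells from both groups that received no ligand.

A hidden loop has a recognizable pattern: endogenous FGF2 and inhibitor-sensitive puncta are abundant in full serum and decline together in low serum. Neutralizing antibody then identifies the ligand, and knockdown distinguishes cellular supply from factors in serum.

This behavior rests on narrow evidence, and findings in other cell types are mixed. Each line must be checked, and low serum adopted only where ligand expression survives it.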